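Calling a marker specific really means that it missed everything else we happened to test. Immunologists often identify macrophages by the surface protein CD115. In the resting mouse abdomen, however, apparent dendritic cells display it as well, and get tallied as macrophages unless another stain divides the group.

Ecologists meet this with PCR primers intended for one genus of diatoms. In polar seas, those primers also amplify a local diatom of a different genus, adding a false species to the list. Both tools have encountered a neighbour that their reputation didn't allow for.

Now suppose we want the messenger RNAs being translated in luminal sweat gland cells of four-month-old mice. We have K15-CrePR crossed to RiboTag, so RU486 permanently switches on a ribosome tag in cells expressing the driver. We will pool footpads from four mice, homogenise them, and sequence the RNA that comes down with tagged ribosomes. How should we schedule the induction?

Notice that one marker alone admits material to our sample. Any untested population that shares it will be admitted too, and described under the wrong name. The K15 promoter stands where CD115 and the primers stood, and the neighbour is the myoepithelial layer. Its contractile transcripts could become our surprising discovery about luminal cells. And whereas those researchers can sort cells or peaks afterwards, our homogenate forgets where each RNA came from.

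Timing is something we must learn from the gland itself. K15 appears to lose selectivity with maturity, and even two days of adult induction can mark both layers. So give RU486 daily on postnatal days 5–9, then simply wait until four months. Because the evidence across laboratories is mixed, check early-induced, adult-induced and vehicle-treated paws, staining for the tag with K8 and p63. Sequence the early group only if its tag is essentially confined to luminal cells, both at day 22 and at harvest.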